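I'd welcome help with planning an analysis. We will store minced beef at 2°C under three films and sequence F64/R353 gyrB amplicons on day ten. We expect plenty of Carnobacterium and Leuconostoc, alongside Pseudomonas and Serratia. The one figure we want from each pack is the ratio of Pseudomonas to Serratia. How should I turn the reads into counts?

Ordinary assignment keeps gyrB matches and rejects the rest, so you would be measuring a trimmed sample. Trimming misleads when it takes unequally from the things being compared. A dissected retina, for instance, loses its sparsely populated edge, and so appears denser in cells than it was.

Your Carnobacterium and Leuconostoc will indeed suffer, because most of their reads come from the paralogue parE. A whole-community profile would need both genes summed. However, both genera in your ratio are Proteobacteria, which yield only gyrB with these primers. Neither loses reads, and the shrunken sample total cancels when you divide one by the other.

Go ahead as usual. Assign against gyrB references, drop the unmatched reads, and divide the Pseudomonas count by the Serratia count for each pack.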